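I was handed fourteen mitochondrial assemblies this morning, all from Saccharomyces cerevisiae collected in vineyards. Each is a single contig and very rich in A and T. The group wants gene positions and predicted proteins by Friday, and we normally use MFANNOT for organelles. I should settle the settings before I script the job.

My instinct is table 3, since that is this yeast's code. But MFANNOT would then treat AUA as a start, and these flanks will be full of it. I would get false N-terminal extensions, all in frame and invisible to my stop codon check.

So I'll take only coordinates from a `-g 4` run, which uses the same stops. Its proteins will be wrong at CUN and AUA, so I'll join the exons and translate them under table 3 myself. Finally, I'll check for AUG starts that match curated homologs.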